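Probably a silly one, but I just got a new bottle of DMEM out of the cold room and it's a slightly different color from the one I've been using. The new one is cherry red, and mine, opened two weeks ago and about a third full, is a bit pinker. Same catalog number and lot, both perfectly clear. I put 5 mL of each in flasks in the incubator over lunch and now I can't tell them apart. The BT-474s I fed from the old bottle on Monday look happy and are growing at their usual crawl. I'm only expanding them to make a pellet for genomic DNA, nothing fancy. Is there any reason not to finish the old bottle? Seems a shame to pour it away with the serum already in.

No, go ahead and finish it. The pinker color is just phenol red showing a slightly higher pH, because carbon dioxide escapes from the medium each time you open the bottle, especially with that much headspace. Your lunchtime test confirmed it, since both samples came back to the same color in the incubator.

Two weeks in the cold with serum added is well within the usual month or so, and BT-474s are slow growers at the best of times. Your genomic DNA won't be affected.

Keep the cap tight and warm only what you need for each feed, then move on to the new bottle when this one runs out.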